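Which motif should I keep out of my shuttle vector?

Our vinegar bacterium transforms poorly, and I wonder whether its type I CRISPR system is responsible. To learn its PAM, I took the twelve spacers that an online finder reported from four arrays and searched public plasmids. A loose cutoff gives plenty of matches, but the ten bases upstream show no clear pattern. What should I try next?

Most people would widen the flank, but that cannot help if the PAM lies inside your match. Finders can leave repeat bases on every spacer of a short array, adding mismatches and pushing the extracted flank past the motif.

Put distinct spacers from one repeat family in the same orientation, and line them up by each end in turn. If several consecutive terminal positions are nearly identical, give that whole block back to the repeat. Don't trim for just one shared base. Then search again with a strict cutoff and extract fresh flanks.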